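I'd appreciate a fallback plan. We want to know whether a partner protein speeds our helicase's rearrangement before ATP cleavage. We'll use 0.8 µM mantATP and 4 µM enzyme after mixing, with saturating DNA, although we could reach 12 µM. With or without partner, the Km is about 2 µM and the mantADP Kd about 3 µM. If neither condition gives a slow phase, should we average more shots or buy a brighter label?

Both options would still measure the net result of several changes. When one contribution grows as another shrinks, measuring their sum more precisely reveals neither. Think of Arabidopsis carrying additional thiamin genes: an assay covering both native and added copies can read normal, probably because native expression drops as transgene expression rises. Productive plants risk being discarded.

You could discard a real step in much the same way. Rearrangement may increase fluorescence, but at 4 µM enzyme about 40% of your product will be free and dimmer. If cleavage and release follow quickly, the partner would accelerate the rise and fall together, and both traces could stay flat after binding. That would be a plausible explanation, though one needing a test.

First go to 12 µM enzyme, which raises retention to 80%. Then choose your next label for a diphosphate Kd well below that concentration, around 1 µM if possible, measured on DNA with and without partner. Its triphosphate must still bind rapidly and be hydrolyzed. If a slow phase emerges at the cleavage rate, either step could be setting the pace. Before assigning the partner's effect to rearrangement, check that the phase and its acceleration persist with ATPγS carrying the same label, over a period when hydrolysis is negligible.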